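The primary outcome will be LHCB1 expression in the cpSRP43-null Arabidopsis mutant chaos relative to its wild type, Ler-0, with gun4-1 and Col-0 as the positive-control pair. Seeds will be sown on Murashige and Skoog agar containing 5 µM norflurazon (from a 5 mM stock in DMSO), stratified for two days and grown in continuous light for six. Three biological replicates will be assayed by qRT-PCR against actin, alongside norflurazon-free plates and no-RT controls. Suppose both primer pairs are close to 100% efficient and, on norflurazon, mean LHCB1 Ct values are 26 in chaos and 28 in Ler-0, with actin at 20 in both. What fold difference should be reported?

Norflurazon blocks carotenoid synthesis, so plastids are photodamaged in the light and signal to the nucleus to repress LHCB1. Mutants with impaired signalling retain more transcript. The DMSO carrier could in principle affect expression too, but the 1,000-fold dilution leaves only 0.1%, a routinely tolerated level that both genotypes receive. It is not a credible source of a two-cycle difference.

With efficiencies near 100%, each cycle represents a doubling. Subtracting actin gives a ΔCt of 6 for chaos and 8 for Ler-0. The ΔΔCt is therefore −2, and relative expression is 2² = 4.

We will report fourfold higher LHCB1 expression in chaos than in Ler-0 on norflurazon, with a confidence interval calculated from the ΔCt values of the three biological replicates. The gun4-1 line should likewise exceed Col-0, and the norflurazon-free plates will show how strongly each genotype was repressed from its own baseline. Provided chaos does not start correspondingly higher, the result will be read as a gun-like retention of LHCB1 expression.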